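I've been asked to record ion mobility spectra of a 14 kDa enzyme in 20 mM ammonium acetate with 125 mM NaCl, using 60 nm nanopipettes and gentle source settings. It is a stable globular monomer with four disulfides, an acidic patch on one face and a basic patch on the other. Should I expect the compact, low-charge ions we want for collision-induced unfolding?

Most people would fear that sodium will swamp the spectrum, but emitters this narrow tolerate physiological salt.

I'm more interested in how vastly the salt outnumbers the protein, since weak effects add up at such ratios. Acetate in vesicle-budding buffers, for instance, possibly crowds cargo out of a binding pocket on a coat protein. Salt's weak effect is to screen charges, and to cause trouble it needs a shape that depends on long-range attraction. A disordered chain gathered by oppositely charged ends opens up, giving extended, higher-charge ions despite sodium adducts, so it needs low ionic strength.

My enzyme, though, is held by a packed core and disulfides, and screening its surface patches won't undo those. I expect compact, low-charge ions. I'll keep the buffer as specified, record mobility across the charge states and take an intense, compact one as the precursor.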